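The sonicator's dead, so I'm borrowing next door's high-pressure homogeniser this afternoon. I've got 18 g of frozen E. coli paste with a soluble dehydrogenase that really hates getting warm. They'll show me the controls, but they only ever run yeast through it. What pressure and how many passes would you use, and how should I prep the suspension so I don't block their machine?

Use two passes at about 1,000 bar (15,000 psi), adding a third only if lysis is poor.

1. Thaw the paste completely in cold buffer, making about 150 mL, provided that exceeds their minimum volume.
2. Add 10 µg/mL DNase I, 2 mM magnesium chloride and EDTA-free protease inhibitor.
3. Disperse until smooth without foaming, then strain through 100 µm mesh, since lumps and ice cause blockages.
4. Flush and prechill the machine with cold buffer, and never let it draw air.
5. Expect roughly 20 °C of heating per pass, so use the outlet cooler, collect in a metal beaker in ice water, and cool to 4 °C between passes.
6. Chase with buffer to recover the dead volume, then clean the machine immediately.

Clarify at 20,000 g for 30 minutes at 4 °C.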